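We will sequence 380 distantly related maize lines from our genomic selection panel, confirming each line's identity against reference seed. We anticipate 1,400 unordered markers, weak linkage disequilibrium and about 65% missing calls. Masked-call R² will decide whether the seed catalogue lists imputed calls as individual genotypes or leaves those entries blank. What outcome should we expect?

Mislabelled lines would ordinarily be my first concern, but the identity checks cover that.

The proposal judges imputation by its accuracy on single entries. Such a score can undersell a method whose output will be combined across many markers, probably because slight signals accumulate. In genomic prediction with this many gaps, rejecting an imputer for near-zero R² can cost accuracy.

That benefit may well exist in this panel, but it cannot change the catalogue decision. A reader will look up one line at one marker and needs that entry to be right. Better yield prediction would not establish that it is, whereas masked-call recovery addresses the question directly.

With distant relatives, weak linkage disequilibrium and sparse data, expect low R² at most markers. I support the test as written. Mask known calls, score their recovery, and leave the gaps blank wherever it is poor.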